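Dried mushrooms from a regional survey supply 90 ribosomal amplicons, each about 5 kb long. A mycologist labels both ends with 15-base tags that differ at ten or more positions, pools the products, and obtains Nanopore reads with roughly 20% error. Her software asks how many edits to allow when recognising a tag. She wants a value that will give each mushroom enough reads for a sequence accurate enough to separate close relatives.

Begin with the ideal case. Tags d edits apart remain distinguishable after k errors if 2k + 1 ≤ d, so d = 10 appears to permit four.

Now add the noise. Each tag averages 15 × 0.2 = 3 errors, and if errors are independent, about one tag in six has more than four. Ten mismatches may also amount to fewer than ten edits once indels are allowed, and every flanking position offers another chance of a false match. A wide tolerance thus admits other mushrooms' reads. Their differences are systematic, so they need not cancel during consensus building, and average error can rise about tenfold.

It follows that she should demand both tags within two edits and obtain depth from more sequencing. She should plan for 100 or more filtered reads per mushroom. Below 30, she can try three edits before resequencing. Repeated subsampling against independent references will show where accuracy plateaus.

This argument does not fix the exact cutoff, so she should test several and stay below any jump in wrong-taxon reads.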